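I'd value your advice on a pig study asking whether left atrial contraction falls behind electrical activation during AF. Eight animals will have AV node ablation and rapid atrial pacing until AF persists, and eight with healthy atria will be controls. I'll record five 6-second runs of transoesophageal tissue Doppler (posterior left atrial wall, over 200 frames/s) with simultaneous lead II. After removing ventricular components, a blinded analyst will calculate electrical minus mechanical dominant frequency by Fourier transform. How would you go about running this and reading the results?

Lead II pools both atria, so could it invent a gap? It would have to report a faster rate than the posterior left atrium, but in sustained AF that wall is usually among the fastest regions. Pooling should therefore tend to hide dissociation, making a null result less informative than a positive one.

Six seconds resolves about 0.17 Hz. I'd standardise anaesthesia and ventricular pacing, check that peaks aren't harmonics, and average the five runs per pig. Controls should give about zero, comparing fundamental frequencies.

So run it as planned, and read a consistently positive difference in AF, well beyond that resolution, as evidence that contraction fails to follow every activation.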